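My reading keeps returning to one idea: groups can differ on an index because of a nuisance quantity built into it.

In mouse brain slices, cells with the activity gene Fos switched on produce smaller calcium signals per spike, for reasons unknown. Imaging therefore probably understates their firing relative to other cells, however many are recorded.

In blink conditioning, stray eyelid movements get counted with learned responses. They form a bigger fraction in mice that learn poorly, inflating the scatter in latency, so feeble learning is taken for bad timing.

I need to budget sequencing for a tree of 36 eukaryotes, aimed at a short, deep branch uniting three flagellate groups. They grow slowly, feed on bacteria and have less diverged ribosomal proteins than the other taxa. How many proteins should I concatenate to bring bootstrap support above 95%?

That target assumes support reflects only ancestry, yet my groups differ in another possible contributor, which replication won't cancel. Low divergence is my version of signal per spike or blink size. Extra sites could buy greater confidence in a wrong tree.

The slowest sequences can end up together by ancestral similarity when their real kin attract one another. So the budget waits until I've ranked existing sequences, without using the tree, by unique changes at conserved columns and by attraction of 100 random sequences under parsimony. I'll peel off branches drawing at least 5%, for about four rounds. If slowness predicts my clade, I'll fund a search for shared indels and intron positions instead of chasing 95%.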